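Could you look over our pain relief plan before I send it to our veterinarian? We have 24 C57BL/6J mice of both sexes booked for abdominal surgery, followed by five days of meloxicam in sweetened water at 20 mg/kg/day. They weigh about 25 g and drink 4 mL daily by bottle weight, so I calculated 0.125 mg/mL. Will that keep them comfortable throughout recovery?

Your arithmetic is right, but change the drug or route. Mice drink mainly at night, and meloxicam's half-life is about 2.3 hours. Without drinking, the fraction remaining is 0.5^(hours ÷ 2.3), or 16% after six hours. Expect daytime levels below the estimated therapeutic range despite full daily intake, although daytime pain remains unproven.

Do not increase the concentration. This regimen can already injure the gut and cause serious illness, especially in females. Ask your veterinarian about carprofen in water, confirm it works for your operation, and cover surgery and early recovery separately.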